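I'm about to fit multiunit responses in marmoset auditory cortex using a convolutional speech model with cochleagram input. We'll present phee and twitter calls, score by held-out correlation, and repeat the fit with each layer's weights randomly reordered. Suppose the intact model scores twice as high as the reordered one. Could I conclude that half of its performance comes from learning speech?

That inference assumes that your manipulation takes away one thing only. Whenever a control also loses an ability that was there from the outset, the factor under test collects credit for it.

The ability here is simply relaying the cochleagram, which a network can usually do before any training. Reordering trained weights can spoil it, probably by pushing units into saturation, and the penalty can be especially large for monkey calls. Your twofold gap could therefore appear even if learning added little.

To measure learning, you need a network with the architecture's default initialization. Run several seeds, keep the cochleagram stage as it is, and leave out the trained normalization statistics. Check that the first layers score close to a linear fit on that cochleagram with the same time lags. Then divide your gap into intact minus fresh, and fresh minus reordered. Attribute only the first part to learning speech.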